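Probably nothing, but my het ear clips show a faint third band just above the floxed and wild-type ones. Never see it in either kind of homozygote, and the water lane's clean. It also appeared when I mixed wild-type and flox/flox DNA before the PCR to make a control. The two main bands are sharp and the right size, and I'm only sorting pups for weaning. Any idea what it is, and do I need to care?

It's almost certainly a heteroduplex, and you can carry on sorting your pups. In the later PCR cycles, some floxed strands anneal to wild-type strands, leaving the extra loxP sequence looped out. That bulge slows the molecule in the gel, so it looks larger than either real product. It needs both alleles in the same tube, which explains why you see it in hets and your mixed control but never in homozygotes.

Score any lane with both main bands as a het and ignore the third. Keep running the mixed DNA alongside your samples, since it shows exactly what a het should look like, and note the extra band in the genotyping protocol so that the next person doesn't worry about it.

If you ever want proof, mix finished wild-type and flox/flox PCR products, heat half to 95°C for five minutes, and let it cool slowly. The band should appear in the heated half only. For a tidier gel, drop three to five cycles or use less template, because heteroduplexes mostly form as the reaction plateaus.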